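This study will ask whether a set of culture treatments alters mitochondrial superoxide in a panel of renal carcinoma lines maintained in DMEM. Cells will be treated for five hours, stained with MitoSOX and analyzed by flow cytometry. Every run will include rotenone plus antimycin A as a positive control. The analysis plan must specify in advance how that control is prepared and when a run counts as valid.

In some renal carcinoma lines, 4–6 hours of rotenone plus antimycin A produces a large MitoSOX increase only when glucose is absent, while removing glucose by itself has little effect. A control in standard DMEM could therefore cause valid runs to be rejected. Our provisional control medium will be glucose-free.

As this finding is not uniform across laboratories, each line will undergo a four-hour pilot. Cells will receive vehicle or 0.5 µM rotenone plus 100 µM antimycin A, in media differing only in the presence of glucose. We retain this unusually high antimycin concentration because the pattern has not been established at others.

After staining with 5 µM MitoSOX for 30 minutes and a PBS wash, dead cells will be excluded using a spectrally separate viability dye. The endpoint will be live-cell median fluorescence with inhibitors divided by that with vehicle in the same medium.

Lines that shift clearly with glucose will keep standard DMEM, and lines that shift only without it will use the glucose-free control. A run will be accepted when its assigned control separates clearly from the matching vehicle.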